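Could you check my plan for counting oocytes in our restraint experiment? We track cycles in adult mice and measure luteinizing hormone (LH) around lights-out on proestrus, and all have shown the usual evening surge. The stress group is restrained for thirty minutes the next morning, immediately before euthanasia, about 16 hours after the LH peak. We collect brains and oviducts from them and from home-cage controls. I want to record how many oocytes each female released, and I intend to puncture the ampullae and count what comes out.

Your ampullary counts will do the job. They become misleading when stress or another treatment on proestrus may have brought ovulation forward, giving oocytes time to travel further down the oviduct before collection. Your restraint begins the following morning, after a normally timed surge and hours after ovulation is expected. It cannot have changed when those oocytes were released, so there is no reason to add a full-length oviduct search.

Remove both oviducts with the ovary and a short piece of uterus attached, which lets you handle them without squeezing the ampulla. Place them in buffered saline under the dissecting microscope and find the swollen, translucent segment on each side. Puncture it with a fine needle, let the cumulus mass flow out, and count the oocytes. If the mass is too dense to count, a brief hyaluronidase treatment will disperse it.

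Add the left and right counts for each female and note any tissue torn during removal. Keep collection times matched between groups, and report the totals as oocytes ovulated per mouse.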